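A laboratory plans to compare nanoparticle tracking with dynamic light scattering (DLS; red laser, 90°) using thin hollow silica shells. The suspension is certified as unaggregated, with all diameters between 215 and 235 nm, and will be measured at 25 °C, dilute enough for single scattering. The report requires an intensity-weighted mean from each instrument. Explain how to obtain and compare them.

Model answer: Multiple scattering often distorts DLS, but the stated dilution excludes it.

Tracking counts particles, so its distribution must be reweighted, and reweighting can mislead when a population has tails that receive much less weight than its centre. That is probably why thin-shell conversion makes polydisperse lipid vesicles look uniform, with relative variances typically about 40% below the DLS polydispersity index. Such vesicles should be cross-checked using the native number distribution.

These shells have no such tails. All lie within 10 nm of the weight's maximum near 225 nm, where it is almost flat, so every real size counts about equally.

Convert in the ordinary way. Estimate the tracking distribution by iterative maximum likelihood, and multiply each bin by d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector. Renormalise, calculate the mean, and compare it directly with the DLS cumulant diameter.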